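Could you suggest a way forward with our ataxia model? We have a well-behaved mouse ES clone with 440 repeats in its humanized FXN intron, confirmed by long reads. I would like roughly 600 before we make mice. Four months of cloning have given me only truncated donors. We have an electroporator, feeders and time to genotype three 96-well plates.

Set the donors aside and electroporate your clone with wild-type Cas9 ribonucleoprotein, aimed to cut once in unique sequence about 15 bp from the repeat. Skip the seemingly safer nickase, which works for C9orf72 but may give you no FXN gains. After cutting, most tracts will be unchanged and perhaps 3% will be 100–240 repeats longer. Fill all three plates, screen by PCR against the parent, and sequence the larger alleles, including both flanks. That rate is tentative and other groups' results are mixed, so test it on plate one.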